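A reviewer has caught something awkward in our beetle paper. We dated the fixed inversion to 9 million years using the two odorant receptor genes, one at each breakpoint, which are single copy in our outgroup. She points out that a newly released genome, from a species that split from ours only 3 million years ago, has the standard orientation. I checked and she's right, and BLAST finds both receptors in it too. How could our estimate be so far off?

Most likely you dated the receptor duplication, and the inversion came much later. A single copy in the outgroup only places the duplication after that split. Both copies in a standard-orientation species suggest that they were already there. Odorant receptors often duplicate in tandem, and an inversion that breaks between two copies moves one to the far end and flips it, so the pair looks as though the inversion created it.

1. Test this first by checking that the two hits are separate loci and seeing where they sit. Side by side at one breakpoint means that the inversion split a tandem pair. One at each breakpoint, in opposite orientations, suggests that they caused it by recombining. Then build a tree of all four copies plus the outgroup and any neighbouring receptors. If they group by copy, with each between-species split near 3 million years, the duplication is old and the inversion is probably under 3 million years.
2. Less likely, the inversion is old and the other species lost it through ancestral polymorphism or flipped back. Compare divergence in unique sequence just inside the breakpoints with the genome average. Much deeper divergence suggests an old polymorphism, while reversion needs orientations from more relatives to detect.
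3. The new assembly could be misoriented across the repeats, if it has one at each end. Look for long reads spanning each copy into unique sequence on both sides, or use junction PCR.

If the first holds, thank the reviewer, report 9 million years as the approximate duplication age, and give the species split as the inversion's likely upper bound. Also revisit any argument in the paper that relied on the older date.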